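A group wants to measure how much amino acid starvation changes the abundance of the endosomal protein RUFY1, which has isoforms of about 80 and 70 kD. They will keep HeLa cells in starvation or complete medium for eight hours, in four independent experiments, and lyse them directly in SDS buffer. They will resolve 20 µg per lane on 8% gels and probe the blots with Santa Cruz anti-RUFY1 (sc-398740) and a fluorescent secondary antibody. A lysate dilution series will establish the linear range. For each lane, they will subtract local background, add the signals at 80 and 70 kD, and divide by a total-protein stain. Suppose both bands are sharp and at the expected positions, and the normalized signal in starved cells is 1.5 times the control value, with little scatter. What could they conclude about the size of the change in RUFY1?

A ratio of 1.5 is the fold change in RUFY1 only if the signal is proportional to the amount of that protein. Much of the design supports this. Direct lysis in SDS leaves little chance that starvation merely moves RUFY1 into a more extractable pool. The dilution series guards against saturation, and four experiments with little scatter make chance an unlikely explanation. Starved cells may lose protein overall, so I would express the result relative to total protein rather than per cell, but that is still a meaningful quantity.

How much of the fluorescence in those bands comes from RUFY1? The only evidence offered is their sharpness and position. Many proteins run between 70 and 80 kD, and an unrelated one that bound this antibody would also give a sharp band. Finding both expected sizes makes me think the antibody does see RUFY1, but it cannot show that either band is pure. Local background subtraction removes the haze around a band and leaves any protein hidden within it. Such a protein would also dilute linearly and turn up in every replicate, so it would pass all their checks.

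The effect on the answer could be large. If half the control signal came from a cross-reacting protein that stayed constant, RUFY1 would have to double to raise the total from 1 to 1.5. If that protein itself doubled during starvation, the same result would appear with no change in RUFY1. I therefore cannot even treat 1.5 as a safe minimum. I do not know that this antibody cross-reacts, but nothing here limits how much it might.

For now, I would conclude that the antibody's signal rises 1.5-fold per unit of protein, with an increase in RUFY1 plausible and its size unestablished. To assign the number to RUFY1, they should blot knockout cells lacking both isoforms, fed and starved, beside the parental samples. If both bands vanish under both conditions, I would accept 1.5-fold with good confidence.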